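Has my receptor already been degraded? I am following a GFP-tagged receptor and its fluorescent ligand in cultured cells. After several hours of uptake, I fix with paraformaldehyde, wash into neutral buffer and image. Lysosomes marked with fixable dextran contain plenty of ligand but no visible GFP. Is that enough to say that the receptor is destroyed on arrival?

No, because intact GFP can be invisible there, even in fixed cells kept at neutral pH. Lingering acidity may quench it, though that mechanism is unconfirmed and the evidence is thin.

Test your own cells by permeabilizing half the fixed samples with saponin (0.25 mg/mL in neutral PBS, 20 minutes, room temperature). Using neutral imaging buffer and unchanged settings, measure GFP above background within the dextran outlines in both halves. Recovered fluorescence reveals a masked tag. Continued darkness means only "not detected", so follow up with receptor antibodies and lysosomal protease inhibitors.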